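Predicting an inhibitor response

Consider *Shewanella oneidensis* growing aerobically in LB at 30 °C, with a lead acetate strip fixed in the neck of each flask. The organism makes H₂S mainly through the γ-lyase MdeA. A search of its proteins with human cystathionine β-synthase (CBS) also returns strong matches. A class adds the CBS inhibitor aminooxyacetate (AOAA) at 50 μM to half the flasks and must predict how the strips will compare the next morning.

Expect darker strips with AOAA. Sequence similarity suggests a blocked source, but the annotated reactions identify these matches as cysteine synthases, which consume sulfide. They share the pyridoxal phosphate cofactor that AOAA attacks. Since net H₂S equals production minus consumption, release climbs while MdeA keeps working, even at this low dose in rich medium. Deleting cysK also raises it.

Keep untreated strips below saturation, correct for cell density, and compare wild-type, cysK deletion and complemented strains with and without AOAA. CysK inhibition remains an inference, which a weak drug response in the mutant would support.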